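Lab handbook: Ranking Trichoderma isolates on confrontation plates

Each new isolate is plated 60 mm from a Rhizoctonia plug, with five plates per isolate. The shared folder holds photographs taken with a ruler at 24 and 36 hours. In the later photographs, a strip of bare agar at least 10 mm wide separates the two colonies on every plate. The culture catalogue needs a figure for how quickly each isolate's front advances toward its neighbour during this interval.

A hasty ranking based on the last photograph alone would confuse an early start with fast growth, so use both time points.

1. Check what is being measured. Once Trichoderma enters another colony, it can grow underneath it or thicken without covering more area. Comparing that colonization requires harvesting the whole host colony and counting Trichoderma DNA copies by absolute qPCR. These colonies have not met, and the catalogue asks about surface spread, so the photographs suffice.
2. Calibrate each image against its ruler, because camera height can vary.
3. Measure from the edge of the Trichoderma plug to its front, along the line joining the plugs. A fixed line keeps the readings comparable.
4. Subtract the 24-hour distance from the 36-hour distance and divide by 12. This gives millimetres per hour and removes any head start.
5. Rank isolates by their mean rate across the five plates, and give the standard deviation so that readers can recognize close rankings.
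6. Label the entry "advance before contact", because it does not describe later invasion.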